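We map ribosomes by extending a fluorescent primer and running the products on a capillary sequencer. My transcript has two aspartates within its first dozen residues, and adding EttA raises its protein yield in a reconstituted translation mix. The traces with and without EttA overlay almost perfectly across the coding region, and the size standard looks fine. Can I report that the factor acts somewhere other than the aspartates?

No. A capillary peak, like a gel band, requires a bound ribosome. If ribosomes detach at the aspartates without EttA and move on with it, neither trace will mark the spot.

Try holding them there with EttA-EQ2, whose two catalytic glutamate-to-glutamine changes prevent the ATP hydrolysis it needs to leave the ribosome. Set up six samples: your transcript and an aspartate-to-asparagine version, each with buffer, active EttA and the mutant. Begin with 5 µM protein. Expect a start-codon peak from the mutant, and titrate down if that is all you get.

Run no-ribosome samples, thiostrepton initiation markers and sequencing reactions with the same labelled primer. Then look for an internal mutant peak that is missing from the asparagine version treated with the mutant. Its P site is about 15–16 nucleotides upstream. Active EttA may give a smaller peak there too.

Such a peak suggests an unstable complex, although detachment itself would need a peptidyl-tRNA release assay. Experience with this trap is slight, so verify the position by mutating individual residues in a reporter.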